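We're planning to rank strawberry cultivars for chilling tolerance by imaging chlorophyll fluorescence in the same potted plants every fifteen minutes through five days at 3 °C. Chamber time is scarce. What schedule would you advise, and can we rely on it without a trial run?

You can rely on the standard fluorescence formulas, but no interval is established as harmless for strawberry. Pulsing more often than hourly reportedly inhibits chilled Arabidopsis substantially, on preliminary evidence, and anything similar could distort your ranking.

Start hourly and build the check into your first run. Give matched plants the same cold and light simultaneously, without daytime pulses or darkening. Compare predawn Fv/Fm, final ΦPSII and growth. If the monitored plants fare worse, try longer intervals and retest. Otherwise, keep that run, and stay hourly unless fifteen minutes passes the same test.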